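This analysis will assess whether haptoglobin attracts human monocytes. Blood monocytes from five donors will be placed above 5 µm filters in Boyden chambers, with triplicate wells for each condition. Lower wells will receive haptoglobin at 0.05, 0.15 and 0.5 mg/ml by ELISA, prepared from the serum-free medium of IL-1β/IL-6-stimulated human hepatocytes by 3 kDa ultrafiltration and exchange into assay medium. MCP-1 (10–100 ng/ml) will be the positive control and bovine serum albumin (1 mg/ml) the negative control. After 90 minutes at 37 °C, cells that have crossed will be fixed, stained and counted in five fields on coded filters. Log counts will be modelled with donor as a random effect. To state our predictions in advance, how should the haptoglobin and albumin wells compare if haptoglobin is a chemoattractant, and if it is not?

The obvious reading is that counts rising with dose above albumin would show that haptoglobin attracts monocytes, while counts equal to albumin, with a working MCP-1 control, would show that it does not.

However, the preparation is concentrated conditioned medium. A 3 kDa membrane retains chemokines of roughly 8–13 kDa along with haptoglobin, and buffer exchange will not remove them. Hepatocytes stimulated with IL-1β secrete chemokines, including MCP-1. At 0.5 mg/ml haptoglobin, just one part MCP-1 in 50,000 by mass would supply 10 ng/ml, which is already within our positive control range. That level is readily reached without purification, and it would rise in step with the haptoglobin dose. The ELISA says nothing about purity, and albumin carries none of these contaminants.

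We therefore predict that the haptoglobin wells will exceed albumin under either hypothesis, probably with a dose response. This comparison cannot decide between them.

We will add the same preparation after haptoglobin immunodepletion, a mock depletion with control IgG, and an add-back of highly purified haptoglobin, measuring MCP-1 in each to check that depletion has not removed it too. If haptoglobin is an attractant, depletion should reduce migration and add-back should restore it. If it is not, depleted and mock-depleted preparations should attract equally, and purified haptoglobin alone should match albumin. Our conclusion will rest on these comparisons.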